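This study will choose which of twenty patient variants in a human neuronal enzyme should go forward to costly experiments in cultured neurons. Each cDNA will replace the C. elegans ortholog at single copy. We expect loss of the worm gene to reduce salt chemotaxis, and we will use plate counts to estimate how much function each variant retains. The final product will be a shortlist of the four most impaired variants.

**Establish reference rescue first.** No variant will be built or ranked until the reference cDNA clearly outperforms the null. Our default locus will contain the native promoter, GFP::T2A, the in-frame cDNA with a stop codon, the unc-54 3′ UTR and a retained loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP.

For PTEN at daf-18, this arrangement rescues at least partly, whereas a verified, transcribed insert between the native promoter and 3′ UTR can act as a null. A similar failure here would make every variant look severe. We will copy every element because the responsible one is unknown, and check rescue because our gene is different.

**Construct the controls.** We will cut just after the start codon and use roughly 500 bp arms flanking the worm reading frame. The null will use the same guide and arms without the human gene.

**Score the plates.** Reference, null and wild type will run on the same day, with 100–200 adults per plate for 40 minutes on an overnight gradient from a 50 mM NaCl plug. Each plate supplies one replicate of (A−B)/(A+B), where A and B are the salt-zone and control-zone counts.

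**Investigate a failed reference.** Should a sequence-verified, transcribed reference fail, we will overexpress the cDNA from an extrachromosomal array in the relevant tissue of the same null. Array rescue would justify redesigning expression, without guaranteeing single-copy rescue. Array failure would prompt a check of protein expression, then consideration of editing conserved residues in the worm gene.

**Rank the variants.** Once the reference rescues, variants will enter the identical layout, including a known inactive control that should resemble the null. Retained rescue will be (variant − null)/(reference − null), using same-day mean indices. We will advance the four lowest-scoring variants among those clearly below the reference.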